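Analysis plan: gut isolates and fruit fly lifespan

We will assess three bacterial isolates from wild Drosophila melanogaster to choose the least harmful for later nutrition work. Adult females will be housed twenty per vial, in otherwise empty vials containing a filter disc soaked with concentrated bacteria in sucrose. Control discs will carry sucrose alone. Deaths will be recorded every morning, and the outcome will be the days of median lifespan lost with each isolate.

The primary analysis will use vials fitted with an additional wick of sterile water, controls included. Matched disc-only vials will be reported separately. When concentrated bacteria are the sole drink, lost lifespan can include a cost of water deprivation that varies by isolate, making a mild isolate appear harmful. Comparing against controls leaves that cost in, since their discs provide clean liquid.

For each treatment, we will subtract the disc-only median from the median with water. Because this concern comes from limited mosquito evidence, we will test the isolate-by-water interaction, allowing for vial and cohort.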